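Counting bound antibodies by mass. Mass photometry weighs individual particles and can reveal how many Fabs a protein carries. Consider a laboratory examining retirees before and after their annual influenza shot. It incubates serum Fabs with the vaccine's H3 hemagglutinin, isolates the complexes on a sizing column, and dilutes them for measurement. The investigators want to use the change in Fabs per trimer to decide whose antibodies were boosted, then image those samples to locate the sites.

This screen needs older H3 proteins too, chosen from the donors' early exposures and later decades. Measure both bleeds against each protein in separate tubes, with matched delays. For each antigen, subtract the mean Fabs per trimer before vaccination from the mean afterward. Image the pairs that gain on any antigen, and combine their boosted sites. Without its own baseline, binding to an old strain could simply be longstanding immunity.

The reason lies in valency. A memory B cell has many receptors and can respond to a vaccine that each binds poorly. A lone Fab lacks that support. Once free Fab is removed, the fraction still bound, without rebinding, is exp(−k_off × t), with dissociation rate k_off and elapsed time t. At 0.001 per second, about a sixth survives half an hour, however much Fab was added. The same Fab may remain on a strain resembling its original target.

Direct evidence for such misses is sparse, and dissociation is an unproven explanation. Test gains confined to older proteins by competition assays on paired sera.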